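MitoTracker Red is meant to reveal the shape of mitochondria in living cells. In Arabidopsis, however, stained mitochondria can look longer than those marked with a fluorescent protein, possibly through altered membrane voltage or nonspecific binding. Batches agree because all are stained.

Antibody against von Willebrand factor is meant to show where endothelial cells secrete it. Given to live cells, it also holds that cargo in place. With actin disrupted as well, granules fuse together far more often, probably because membrane retrieval stalls.

In each case, labelling helps to create the picture.

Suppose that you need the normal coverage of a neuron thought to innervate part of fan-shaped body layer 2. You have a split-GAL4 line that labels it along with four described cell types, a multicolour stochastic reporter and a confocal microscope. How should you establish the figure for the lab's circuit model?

Your means of seeing the cell is also inside it during life, and anything so placed can bias all samples together. The driver corresponds to the dye or antibody, and arbor width to the altered structure, although the mechanisms needn't match. A stunted arbor would leave real connections out of the model.

A split-GAL4 line can apparently truncate its neurons, however bright and reproducible they look. Toxicity is suspected but untested. Antibody can wait until after fixation, whereas a driver cannot, so validate by comparison:

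1. Express arbor width as a fraction of layer width, using a neuropil counterstain. Variable edges that ignore anatomical boundaries are suspicious.
2. Compare the four described types with the same types in other lines. Shortening of several implicates yours.
3. Find the target with a driver sharing neither hemidriver, using the same reporter and protocol.
4. Use the coverage found there. Without confirmation, run the model with both partial and full coverage.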